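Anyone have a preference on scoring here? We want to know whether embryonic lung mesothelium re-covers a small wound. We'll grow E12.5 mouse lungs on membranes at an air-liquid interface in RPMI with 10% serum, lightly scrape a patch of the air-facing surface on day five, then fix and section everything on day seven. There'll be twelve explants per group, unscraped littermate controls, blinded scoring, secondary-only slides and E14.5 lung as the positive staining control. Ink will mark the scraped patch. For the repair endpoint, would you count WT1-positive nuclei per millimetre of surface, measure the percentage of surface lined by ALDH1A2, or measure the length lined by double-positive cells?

All three scores treat a marker as evidence that mesothelium is present. Your positive control is lung fresh from an E14.5 embryo, whereas the scored surface will have spent a week facing air in serum-containing medium, away from pleural fluid and its normal signals. WT1 and ALDH1A2 both depend on cell state, and they could fade in culture even if the layer survives. The layer itself could also deteriorate before you scrape it. The E14.5 slides would stain perfectly in either case.

Unscraped littermates would reveal such a loss, but only after you had spent every explant. They also differ from the scraped group in not having been injured, and injury can raise both markers, possibly in underlying cells too. A positive patch might therefore reflect activation, and a negative one might be covered by cells that have lost expression. Blinding and secondary-only slides handle scorer bias and nonspecific secondary binding, and the ink locates the patch, but none of them shows that a light scrape removed anything. With everything fixed on day seven, surviving mesothelium would look like repair.

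Among the scores, nuclei per millimetre is the weakest, since cells can close a wound by spreading and will then be sparse. ALDH1A2 length measures coverage but is less specific, and requiring both markers improves specificity while making the score more vulnerable to fading. The choice depends on what the cultured surface actually expresses.

Before committing the full groups, run one small pilot, fixing a few explants immediately after scraping on day five and a few unscraped ones on day seven, and stain for both markers alongside pan-cytokeratin. If the scrape leaves a clear gap and undisturbed surface stays double-positive at both times, score double-positive length as a fraction of the inked patch. If the layer persists but the markers fade, score continuous cytokeratin-positive lining and call it surface re-covering. If there is no gap, scrape more firmly, and if the layer is already gone, wound earlier in culture.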